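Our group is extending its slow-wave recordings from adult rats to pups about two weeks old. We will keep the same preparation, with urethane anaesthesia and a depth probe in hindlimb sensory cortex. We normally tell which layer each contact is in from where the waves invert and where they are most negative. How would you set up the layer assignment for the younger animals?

Calibrate both landmarks in age-matched pups before labelling any contacts. Record across the cortex against a distant reference, find the delta minimum between opposite polarities, and match the profile to shrinkage-corrected histology. At P14–16, expect a gradual inversion around 750–900 µm (layers IV–V) and the strongest negativity in layer VI. Your adult rules, inversion near 400 µm and a layer V peak, would give labels that are too superficial. Scaling cannot fix this, because thickness is already adult-like while middle-layer synaptic currents are still developing. The evidence is sparse, so check several animals.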